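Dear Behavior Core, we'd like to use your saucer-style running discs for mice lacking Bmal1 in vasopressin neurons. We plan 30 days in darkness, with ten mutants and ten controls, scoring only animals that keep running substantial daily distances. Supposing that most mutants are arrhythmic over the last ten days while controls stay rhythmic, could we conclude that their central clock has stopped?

Too little running can mimic arrhythmicity, but your inclusion rule handles that.

The harder step is inferring the state of an oscillator from one thing it drives. When timing signals are weak, a particular behavior may become disorganized while others still cycle. Your discs would report only voluntary running, so you could pronounce a clock stopped while it was still ticking.

On conventional wheels, most mice of this genotype can lose their rhythm after 10–20 days in darkness, although the line usually stays weakly rhythmic under home-cage sensors. Running is therefore not necessarily the more sensitive test. The explanation is unknown, labs disagree, and we can only suspect that discs behave similarly.

To check, let us add motion sensors and a group without discs, and score the first and last ten days separately. Loss confined to running would suggest an output defect. Loss across readouts only in disc cages would implicate disc access, and loss in both groups would implicate time in darkness. Even then, you would need a direct recording, such as fiber photometry, to say that the clock had stopped.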